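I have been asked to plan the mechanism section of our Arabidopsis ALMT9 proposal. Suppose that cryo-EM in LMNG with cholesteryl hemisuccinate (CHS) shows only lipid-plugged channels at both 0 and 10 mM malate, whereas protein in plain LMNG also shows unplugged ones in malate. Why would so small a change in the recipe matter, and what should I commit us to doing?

Part of the answer is firm. CHS settles into ALMT9's fenestrations, and its succinate groups take the malate sites at R143 and R200 and at W120, Y208 and R226. The plug itself is phospholipid. Dropping CHS changes the classes recovered in malate, adding a narrow and a wide unplugged one.

The link between those facts is less secure. Perhaps succinate outcompetes malate and stops the lipids from leaving, but I can offer that only as a hypothesis. Higher resolution and deeper classification could also contribute. Nor does plugging require CHS, since over two thirds of particles remain blocked without it.

I don't need the mechanism settled to choose the experiment. We'll solubilize in 2% dodecyl maltoside and finish in 0.005% LMNG, with no CHS anywhere. We'll separate states by pore and fenestration density, using symmetry expansion and successive classifications without alignment. To test malate's role, I'll commit us to matched 0 and 10 mM samples, processed to the same depth as any CHS data.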